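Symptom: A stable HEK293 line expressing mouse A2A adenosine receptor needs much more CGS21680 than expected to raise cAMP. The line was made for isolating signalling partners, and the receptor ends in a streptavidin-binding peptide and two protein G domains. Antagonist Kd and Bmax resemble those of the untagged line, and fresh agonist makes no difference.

Suspect the cassette, which probably hinders Gs coupling. On human A2A, this placement costs roughly 20-fold in agonist potency while sparing antagonist affinity, despite the long tail.

Rebuild in the order protein G domains, TEV site, streptavidin-binding peptide and receptor, keeping the native stop codon. The short human N-terminus tolerates this even though it lacks a signal peptide. Mouse needs confirming, so run full cAMP curves on about three clones against untagged lines of similar Bmax. Accept the construct if EC50(tagged)/EC50(untagged) is near one and the maxima are comparable.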